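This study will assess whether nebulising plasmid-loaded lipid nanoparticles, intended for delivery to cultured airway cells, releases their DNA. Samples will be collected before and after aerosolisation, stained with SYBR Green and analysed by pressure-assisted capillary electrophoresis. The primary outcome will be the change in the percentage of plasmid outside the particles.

The customary first choice would be bare silica at +10 kV and 0.6 psi, but released plasmid can hide within the particle peak there. We will instead apply a dynamic neutral coating, suppressing electroosmotic flow, and use −10 kV with 0.6 psi to bring free DNA out first. Because this behaviour is unquantified and may not carry beyond one plasmid formulation, two known spikes must enlarge a separate peak as predicted. If they do, we will estimate free over total DNA from intact and fully disrupted aliquots, using matrix-matched standards. Otherwise, we will use an independent assay.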